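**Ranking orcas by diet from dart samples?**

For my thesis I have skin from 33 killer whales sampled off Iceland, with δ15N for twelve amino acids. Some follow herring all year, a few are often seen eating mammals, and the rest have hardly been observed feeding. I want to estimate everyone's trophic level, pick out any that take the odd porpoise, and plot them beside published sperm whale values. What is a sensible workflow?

**Accepted answer**

Skip the default Glu − Phe equation. That spacing increases too little per level in orcas, so they come out looking like herbivores. Try proline:

**TP = 1 + (Pro − Phe − 3.1)/4.5**

It produces believable numbers for skin from Norway's killer whales, but support is limited and labs don't consistently get good agreement. Validate it for Iceland before anything else. Your well-observed whales should sit about one level above the diet-weighted average of their prey. If you put herring at 2.7, for example, herring specialists should be around 3.7. A bad miss means you shouldn't trust it.

Drop the sperm whale ranking, because the formula can put species in the wrong order. Stick to one population and one tissue.

The odd porpoise won't reliably register in TP, and threonine won't rescue you. Run complete-linkage clustering on Euclidean distances of untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser, then name the clusters from your known feeders. Treat membership as provisional, and remember that skin records only recent months.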